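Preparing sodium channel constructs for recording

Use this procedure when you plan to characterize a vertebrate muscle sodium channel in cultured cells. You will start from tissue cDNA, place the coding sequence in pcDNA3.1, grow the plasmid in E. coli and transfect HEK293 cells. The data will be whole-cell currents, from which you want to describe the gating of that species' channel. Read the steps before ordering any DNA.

NaV1.4 genes from Phyllobates terribilis and Dendrobates tinctorius recombine in E. coli in this vector, even after commercial codon optimization. Versions recoded for maximum divergence from the original DNA are stable and functional. The cause is unresolved, and the fix is not established for other genes. Human and Pitohui NaV1.4 have no apparent need of it.

1. Sequence PCR products directly from cDNA, so that bacteria cannot corrupt your reference.
2. Grow about ten clones under usual conditions and in a strain for unstable DNA at 30 °C. Include a stable plasmid with the same backbone to reveal handling problems.
3. Regrow at preparation scale, digest, and fully sequence those without unexpected bands. A gene must survive the growth that supplies your transfections.
4. Keep constructs that stay correct. If only gentler conditions work, use them and verify every preparation. If the control rearranges too, troubleshoot the strain and handling.
5. If your construct alone fails under both conditions, change as many bases as possible while preserving the protein. Routine optimization here can cost you a second synthesis. There is no established algorithm or divergence threshold. As untested precautions, also diverge from any failed version and avoid repeats, promoter-like motifs, GC extremes and rare-codon runs.
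6. Confirm the translation and order with automatic optimization off, so that the supplier preserves your design.
7. Clone the new gene and repeat steps 2 and 3, because its stability needs confirming.
8. Transfect 3 µg DNA per 35-mm well, using 70% channel, 15% EGFP and 15% SV40 T antigen. Compare with mock-transfected cells, since the frog channels give small currents.

Recoding is not shown to outperform a low-copy vector. Try that vector if you are studying native codon usage or RNA regulation. Otherwise, order the divergent gene whenever gentler growth fails.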